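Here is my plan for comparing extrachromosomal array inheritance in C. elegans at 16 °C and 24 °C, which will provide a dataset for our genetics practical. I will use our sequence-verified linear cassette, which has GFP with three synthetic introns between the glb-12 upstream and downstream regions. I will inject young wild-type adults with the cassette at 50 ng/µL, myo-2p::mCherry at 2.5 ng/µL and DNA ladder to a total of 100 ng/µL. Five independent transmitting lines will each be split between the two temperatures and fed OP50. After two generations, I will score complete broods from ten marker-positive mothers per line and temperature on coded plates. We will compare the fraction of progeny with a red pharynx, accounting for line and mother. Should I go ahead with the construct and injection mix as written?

The main issue is whether anything in the mix could alter the survival or detection of array carriers differently at the two temperatures.

Repetitive arrays can silence a matching endogenous gene, which deserves thought because glb-12 contributes to reproduction. However, the cassette encodes GFP in place of the globin, so it cannot overproduce GLB-12 and offers no coding homology for silencing. Effects through the flanking regions, including competition for transcription factors, remain conceivable, but nothing stated points to them. A smaller brood would also not by itself change the fraction inheriting the array.

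The pharyngeal marker can be toxic at high doses, but 2.5 ng/µL is low and normally gives clear fluorescence. The synthetic introns aid GFP expression, and any temperature dependence of that expression does not enter a score based on mCherry. The ladder supplies carrier DNA without worm genes, and linear fragments readily join into arrays.

Arrays differ in size and stability, but splitting each of five lines between temperatures makes every line its own comparison. Both temperatures support wild-type fertility, complete broods remove bias from maternal age, and coding limits scorer bias. Mosaic animals can carry the array without a red pharynx, so the score reflects transmission together with retention and expression in that tissue, which is a suitable working measure for a practical.

The construct and injection mix should go ahead as written. Scorable transmitting lines are very likely, with substantial differences in transmission among them, while the size and direction of any temperature effect remain open.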